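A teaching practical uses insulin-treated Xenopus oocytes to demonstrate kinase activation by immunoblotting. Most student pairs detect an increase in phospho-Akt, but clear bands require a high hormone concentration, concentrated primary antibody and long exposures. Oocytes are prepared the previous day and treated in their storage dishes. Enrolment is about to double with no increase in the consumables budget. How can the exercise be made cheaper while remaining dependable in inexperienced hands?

Your best bet is to strengthen the response so that you need less antibody, starting with how the oocytes are treated. Storage dishes use a lot of hormone, and spent medium or any serum in it can make stimulation inconsistent. Even the 2 mM K⁺ in ordinary ND96 can blunt oocyte insulin responses.

- Rest healthy, defolliculated stage VI oocytes overnight in ordinary ND96 without serum, then rinse and transfer five per tube into 100 to 200 µL of K⁺-free ND96 (replace KCl with NaCl) for treatment. Include 0.1% BSA to limit hormone adsorption.
- Try IGF-1, because insulin acts largely through the oocyte's IGF-1 receptors and is much less potent. Compare 10 and 50 nM with insulin, from 50 nM to your current dose, at 15 and 30 minutes.
- Preserve the signal with ice-cold lysis buffer containing phosphatase inhibitors, about 10 µL per oocyte. Spin, avoid the yolk pellet and lipid cap, and load about one oocyte equivalent.
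- Share gels between pairs, probe only the strip around 60 kDa, and titrate the primary from 1:1,000 in BSA/TBST overnight at 4°C. It can usually be reused a few times.

Pilot this on two frogs, including your current method, and compare cost per successful blot. The gain in phospho-Akt from removing K⁺ is uncertain, so test both buffers, each with an untreated control. If IGF-1 offers no saving, keep insulin in small volumes. If even a known positive lysate is faint, check the antibody and transfer.

Freeze stimulated and control lysates from the pilot so that pairs whose treatment fails still get a result.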